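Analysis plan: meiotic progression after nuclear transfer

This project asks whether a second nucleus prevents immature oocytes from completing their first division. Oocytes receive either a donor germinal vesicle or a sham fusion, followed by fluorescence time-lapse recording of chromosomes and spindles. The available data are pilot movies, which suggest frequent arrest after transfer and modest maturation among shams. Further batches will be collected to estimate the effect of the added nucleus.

The primary comparison will use unfilmed oocytes, because transfer may heighten sensitivity to imaging, creating a gap even under identical microscope settings. Each batch of transferred and sham oocytes will be split between filming and incubator culture, with all other handling matched. We will score polar bodies at one common time and confirm segregation by spreads.

We will report the sham-minus-transfer deficit under each condition, and the difference between those deficits, with confidence intervals. Only the unfilmed deficit will be attributed to transfer itself. A failure confined to filmed oocytes will be called imaging-dependent if the unfilmed interval excludes a meaningful effect.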